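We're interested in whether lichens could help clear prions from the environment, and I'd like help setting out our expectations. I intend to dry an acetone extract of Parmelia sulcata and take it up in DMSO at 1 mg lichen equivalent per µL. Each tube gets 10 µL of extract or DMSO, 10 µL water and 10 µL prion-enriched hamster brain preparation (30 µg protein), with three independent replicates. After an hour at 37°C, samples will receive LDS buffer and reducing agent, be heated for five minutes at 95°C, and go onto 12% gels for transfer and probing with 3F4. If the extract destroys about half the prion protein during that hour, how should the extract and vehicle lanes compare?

I first check what the tubes share. Both contain one-third DMSO and the same protein input, and both get the same incubation, so solvent effects and endogenous proteolysis should largely cancel.

The lichen compounds don't cancel, and I wonder whether they could weaken the band without destroying protein. Ten milligrams of lichen might yield roughly a few hundred micrograms of extract, which is appreciable. However, these are mostly small phenolic compounds. Hot LDS should disrupt their noncovalent binding, and they should mostly run ahead of prion protein, well before it meets the antibody. To mimic a twofold loss, they would have to trap half the protein or permanently mask half its epitopes, which seems less likely. I can check this by adding extract to a vehicle sample just before heating, and looking for a weakened band, smearing or material in the well.

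If half the protein is destroyed, I expect the extract lanes to show the same prion bands at about half the vehicle intensity, within the blot's linear range. Smaller fragments need not appear, since they may lose the 3F4 epitope or run off the gel. That would show loss of detectable prion protein, with infectivity remaining a separate measurement.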